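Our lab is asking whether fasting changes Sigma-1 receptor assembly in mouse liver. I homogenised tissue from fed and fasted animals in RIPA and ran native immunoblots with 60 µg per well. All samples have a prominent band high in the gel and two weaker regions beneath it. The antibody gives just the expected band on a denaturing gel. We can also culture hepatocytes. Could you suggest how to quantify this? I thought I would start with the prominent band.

Set that band aside as probable background, since including it could mask a fasting effect. Denaturing gels cannot validate native specificity. First, run knockout and wild-type liver together at 25 and 60 µg. Exclude anything the knockout retains, because fading at 25 µg is only suggestive. This check is essential, as the pattern comes from one cell line and liver may differ. Next, give hepatocytes the antagonist BD-1047 (2 µM, three hours), expecting lower protomer signal (P) to shift into middle oligomers (O). If both regions pass these checks, compare O/(O+P) between fed and fasted animals.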